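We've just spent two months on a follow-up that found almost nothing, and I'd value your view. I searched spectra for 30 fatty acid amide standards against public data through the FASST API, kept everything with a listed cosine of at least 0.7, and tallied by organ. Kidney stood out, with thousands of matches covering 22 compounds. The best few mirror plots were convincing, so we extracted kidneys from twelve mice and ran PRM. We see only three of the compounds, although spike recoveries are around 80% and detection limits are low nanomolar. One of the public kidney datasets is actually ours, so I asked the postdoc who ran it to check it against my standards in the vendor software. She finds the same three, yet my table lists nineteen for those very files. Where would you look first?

I'd look first at what the listed cosine measures. My best bet is that your table counts weak candidates as identifications. FASST scores simplified, indexed spectra, which probably hides contradicting peaks, so many hits listed above 0.7 can fail that cutoff against the original scan. Fatty acid amides also share headgroup and hydrocarbon fragments, so a few common peaks can carry a match, and viewing only the best mirror plots would hide that. With good recoveries and two checks agreeing on three compounds, I'd leave the extraction alone.

Your own dataset gives you a test you can do in a day. For each of the sixteen disputed compounds, retrieve several exact scans by USI or scan number, with the three confirmed compounds as positive controls. Rescore them against your standards in matchms, keeping unmatched peaks in the calculation, and plot the result against the listed score. If the disputed hits collapse while the three hold, you have the cause. As a starting filter, require a recalculated cosine of 0.7, precursor agreement within 10 to 20 ppm, and four or five matched fragments where the standard has them, including a diagnostic ion.

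Before downloading anything, check the precursor differences in your saved output. Offsets such as 2 or 28 Da would suggest that analog search was on and counted related amides, which a mass filter fixes. If both masses and recalculated scores hold, suspect isomers, in-source fragments or background, and check retention times and blanks. Oleamide and erucamide, in particular, leach from plastics. Ask the postdoc why her software rejected those same scans.

Then rescore every hit from every organ, setting aside scans you can't retrieve. Losses may differ by query spectrum, so record the fraction surviving for each rather than applying one correction factor. Rebuild the organ tally from the survivors, using the fraction of samples positive within each study, because kidney may simply have contributed more scans. If rescoring can't separate the three from the sixteen, treat the repository results as class-level leads and rely on standards with retention times. I wouldn't use more mice until then, and your three confirmed amides remain a sound result to build on.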